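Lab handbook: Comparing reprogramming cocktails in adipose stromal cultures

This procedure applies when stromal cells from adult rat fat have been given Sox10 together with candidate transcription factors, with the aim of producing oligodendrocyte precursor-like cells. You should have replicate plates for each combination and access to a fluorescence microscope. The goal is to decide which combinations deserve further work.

Base the decision on myelin-associated glycoprotein (MAG) together with cell shape. Sox10 alone produces dividing, O4-positive cells that remain flat and incompletely converted, so O4 flatters weak cocktails.

1. Include vector-only and Sox10-only wells in the screening medium. Any marker widespread in either is unfit for ranking. Expect MBP, MOG, CNPase and O1 to be detectable even before treatment.
2. Keep the transgenes expressed in serum-free medium with EGF, bFGF and PDGF-AA, because conversion is slow and may reverse.
3. Fix parallel plates at about four and six weeks, using 4% paraformaldehyde for ten minutes. Shapes shift within days, but converted cells take three to four weeks to appear.
4. Stain MAG and nuclei, permeabilizing if the antibody needs it. Although normally a sign of myelination, MAG comes on early here, and the starting cells lack it. Stain O4 in unpermeabilized sibling wells for support only.
5. Set the MAG threshold on vector-only wells. Accept only positive cells with a small soma and branched processes, since branching can occur without MAG.
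6. Image whole wells, because a few fields can miss sparse colonies.
7. Calculate 100 × converted cells / intact nuclei and compare it with Sox10 alone. Record colony counts and the Sox10-positive fraction too, as selective growth also raises percentages.
8. Check hits for endogenous Olig2, using untranslated-region primers to exclude the transgene, and for connexins 29 and 47. Stain myelin protein zero and periaxin, since Schwann cells also make MAG.
9. Test function by looking for ensheathment of multiple axons in neuronal coculture. Test stability by turning the transgenes off for two weeks, as even old cultures can revert.

This guidance derives from qualitative comparisons in one laboratory, and compact myelin has not been shown consistently. Use your controls to judge how far O4 overcounts, and re-establish markers and timing for any other cell source.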